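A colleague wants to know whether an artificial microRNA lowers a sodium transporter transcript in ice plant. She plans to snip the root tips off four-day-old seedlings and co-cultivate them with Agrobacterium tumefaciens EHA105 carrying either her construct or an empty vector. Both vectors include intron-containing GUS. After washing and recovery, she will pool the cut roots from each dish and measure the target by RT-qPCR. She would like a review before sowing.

The harvest needs rethinking. In ice plant this young, given EHA105 with pBISN1, removing root tips makes more seedlings stain for GUS, but mainly in the cotyledons and not in the roots. An unchanged target in roots could therefore discredit a working microRNA, and would not show that transformation failed. That pattern isn't established for her construct or RT-qPCR, so she should first split one infected batch into cotyledons, hypocotyls and roots and assay equal amounts for spliced GUS transcript, which bacteria cannot make. With cotyledons as first candidate, she should measure knockdown wherever that signal is strongest.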